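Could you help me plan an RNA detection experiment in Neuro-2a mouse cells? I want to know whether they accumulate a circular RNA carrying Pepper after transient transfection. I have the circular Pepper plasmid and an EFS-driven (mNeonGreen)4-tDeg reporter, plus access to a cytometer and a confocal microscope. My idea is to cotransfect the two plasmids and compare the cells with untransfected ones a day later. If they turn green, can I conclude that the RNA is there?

That comparison could credit your RNA with fluorescence that the reporter produces by itself. In transiently transfected HEK293T cells, EFS makes this reporter bright without Pepper, and adding Pepper raises the signal only about twofold. UbC gives a nearly dark background and roughly tenfold activation there. Whether the same holds in Neuro-2a is unsettled, so compare the promoters in your first experiment.

1. Make a UbC version by replacing miniCMV in Addgene #129402 with UbC, using MluI/HindIII.
2. Seed cells 24 h ahead in 24-well plates for cytometry, and at 1 × 10^5 per 14 mm coverslip for imaging.
3. Transfect each reporter with and without circular Pepper (Addgene #129405), in triplicate. Start from the HEK293T recipe of 500 ng per plasmid and 1.5 µL Lipofectamine 3000 in Opti-MEM. Leave some wells untransfected.
4. Change the medium after 5 h and incubate for another 24 h.
5. Trypsinize, wash, resuspend in cold PBS and read the FITC channel (525/40).
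6. For each promoter, divide mean fluorescence with Pepper by that without. Compare the reporter-only wells with untransfected cells, and image the coverslips at matched settings to see the background.

The reporter-only wells matter most, because they show how much green you get when the RNA is absent. Your evidence for the RNA is the increase above those wells.

Should both reporters glow alone, verify the degron sequence and test degradation using an untagged reporter and the proteasome inhibitor MG132. Otherwise, the choice is straightforward. An EFS construct that stays dark alone and activates well is fine to keep. If you see the HEK293T pattern, with only EFS glowing in the absence of Pepper, switch to UbC and use its increase over the reporter-only wells to answer your question.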